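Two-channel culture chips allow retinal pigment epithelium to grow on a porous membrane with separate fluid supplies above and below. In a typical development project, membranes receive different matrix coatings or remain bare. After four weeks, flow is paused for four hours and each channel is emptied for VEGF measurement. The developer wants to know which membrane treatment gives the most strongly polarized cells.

These readings arise from VEGF that reaches each channel and remains there, so they may reflect trapping and clearance as well as secretion. Brief sampling can make polarized cells on coatings appear unpolarized or reversed, favoring bare membranes.

Instead, stain cross-sections for the basolateral marker bestrophin-1. Calculate summed fluorescence per signal area for each side, then divide basolateral by apical. Values exceeding one indicate correct polarity. Rank treatments by their mean across donors, keeping VEGF as support only. This guidance comes from inserts, so confirm the ranking across independent chip preparations.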